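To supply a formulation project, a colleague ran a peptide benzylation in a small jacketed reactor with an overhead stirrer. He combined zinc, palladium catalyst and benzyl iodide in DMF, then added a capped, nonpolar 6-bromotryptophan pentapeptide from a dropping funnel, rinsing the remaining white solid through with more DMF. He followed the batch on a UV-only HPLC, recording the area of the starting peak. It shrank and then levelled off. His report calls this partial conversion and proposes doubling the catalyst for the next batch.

The white solid in the funnel is the telling detail, because it shows that the peptide had not dissolved. In neat DMF, such peptides often stop short in Negishi couplings and are largely debrominated instead. His shrinking peak may therefore represent little product, and further catalyst would leave the underlying difficulty untouched.

He should begin by sending a retained sample for LC-MS to assign the peaks. Debrominated peptide appears 78 Da beneath the bromine-79 form of the substrate. He can then follow it, the product and the bromide individually on his own instrument at 220 nm.

Above all, he should replace two-fifths of the DMF with DMSO and verify dissolution at batch concentration. The reaction accepts this cosolvent well. Replacing all of the DMF would also dissolve the peptide, but usually gives a poorer outcome than a blend that is mostly DMF. One-quarter DMSO is another reasonable option, even if slightly turbid. Neither proportion has been widely tested, so he should try them side by side in vials before committing a reactor charge.

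The next batch should run as follows.

1. Etch the zinc dust by stirring in 2% aqueous HCl for about four minutes, and wash without delay using water, ethanol, acetone and dry ether.
2. Dry it under vacuum for an hour at 100 °C, keep it under argon, and give it 30 more minutes of drying just before charging.
3. Pass argon for 30 minutes through the peptide dissolved in the water-free blend.
4. Load the argon-filled vessel with 4.4 equivalents of zinc and 10 mol% Pd(amphos)2Cl2. Run in solvent, four equivalents of benzyl iodide and lastly the peptide.
5. Purge for five minutes, close up, and maintain 40 °C with strong agitation for 24–48 hours.
6. Cool, remove solids by centrifugation, separate by reversed-phase HPLC and establish purity by NMR.

A satisfactory crude trace contains 80–90% product and under 10% debrominated peptide. Anything much worse should send him back to solubility and dryness first.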